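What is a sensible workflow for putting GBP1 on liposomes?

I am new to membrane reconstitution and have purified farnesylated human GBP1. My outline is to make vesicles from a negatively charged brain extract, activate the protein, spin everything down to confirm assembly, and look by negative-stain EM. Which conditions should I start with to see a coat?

Your choice of extract matters most, so buy brain polar lipid extract. With Folch fraction I, activated GBP1 mostly assembles with itself, hiding its lipid anchors inside free discs and stacks. Supplementing with 10% phosphatidylserine or 10% PI(4,5)P2 fails to recruit it, so negative charge is insufficient. Including 25% cholesterol does help, for reasons still unproven. Reports are few and not all labs agree, so compare the extracts yourself.

Combine 10 µM protein and 0.5 mg/ml of 100 nm vesicles in a buffer with magnesium. Add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. Avoid GTP, which gives only transient assembly.

Replace the spin with FRET, since free polymers also pellet. Put Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE in the vesicles. Using 495 nm excitation, correct for direct acceptor excitation and see whether I590/(I590 + I520) increases upon activation.

Finally, stain a tenfold dilution alongside a sample without vesicles. Look between the liposomes as well as around them. You have a coat when a fringe of roughly 28 nm accompanies the FRET increase.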